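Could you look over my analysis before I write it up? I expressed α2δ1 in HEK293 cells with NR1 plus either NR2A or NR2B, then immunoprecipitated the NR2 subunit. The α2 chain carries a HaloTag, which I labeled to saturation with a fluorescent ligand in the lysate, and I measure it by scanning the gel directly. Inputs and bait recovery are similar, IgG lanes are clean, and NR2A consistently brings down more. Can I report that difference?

Yes. Such comparisons can mislead when a blotting antibody recognizes the α2δ1 pool bound to one partner and misses another, possibly through different glycosylation. That calls for probes against separate epitopes. Your signal comes from a covalent dye read in the gel, so epitope recognition plays no part in detecting α2δ1.

Go ahead with the ordinary analysis. Measure bands within the scanner's linear range, subtract the IgG background, normalize to recovered bait, and compare independent transfections. Report greater recovery of tagged α2δ1 with NR2A in these cells.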